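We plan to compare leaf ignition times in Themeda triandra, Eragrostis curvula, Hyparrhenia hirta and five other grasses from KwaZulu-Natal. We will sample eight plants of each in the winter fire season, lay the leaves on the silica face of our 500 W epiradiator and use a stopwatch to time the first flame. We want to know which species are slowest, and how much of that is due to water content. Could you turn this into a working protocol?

The change that matters most is to keep the leaves off the silica. Laid directly on a 500 W disc, grass leaves catch immediately, leaving no interval to compare. That comes from informal observation, and overly strong heating is the likely, though unproven, reason. Holding them slightly higher gives measurable differences among species.

1. Split the leaves from each plant into two lots. Seal one and test it within 48 hours. Dry the other at 70 °C for at least 48 hours.

2. Mount 2-mm wire mesh 1 cm above the disc. With nothing on it, a thermocouple at the mesh should read 370–400 °C. Set a vertical airflow of 0.1 m/s.

3. Cut the leaves into 2-cm pieces and weigh out 0.2 g per run. Smaller amounts may fail to ignite.

4. Replace the stopwatch with a camera running at 25 frames per second.

5. Before the main series, film about five samples each of your driest and wettest leaves on the mesh, and the same on the bare disc. Direct contact is acceptable only if its delays are repeatable and clearly longer than placing a sample takes. Flaming on touch means using the mesh throughout.

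6. Run the species in random order, letting the empty mesh return to its temperature range between samples. Count frames from placement to first flame and divide by 25. Expect roughly one to four seconds.

7. For each plant, subtract the dry delay from the fresh delay. Fresh leaves take about 40% longer on average, and very wet species can take several times as long.

8. Compare species on fresh delay, dry delay and the difference, with plants as replicates. The fresh values show which leaves are slowest as collected, and the difference shows how much water contributes.

Build the mesh support before you collect, so that the fresh leaves can be tested within their two days.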